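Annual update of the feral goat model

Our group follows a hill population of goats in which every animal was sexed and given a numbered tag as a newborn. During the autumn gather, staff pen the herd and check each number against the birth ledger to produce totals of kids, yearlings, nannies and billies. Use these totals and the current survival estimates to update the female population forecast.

1. Confirm that the classes came from the ledger. Pooling yearlings with nannies and then counting modeled yearling females twice is needed when visual sorting confuses those classes, which our tag checks prevent.
2. Divide kids by adult nannies to get R, because that denominator is already accurate.
3. Calculate female kids as 0.5 × R × adult females at the same gather, since about half of kids are female.
4. Add no term for that gather's yearlings. They never diluted R, so including them would inflate recruitment.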